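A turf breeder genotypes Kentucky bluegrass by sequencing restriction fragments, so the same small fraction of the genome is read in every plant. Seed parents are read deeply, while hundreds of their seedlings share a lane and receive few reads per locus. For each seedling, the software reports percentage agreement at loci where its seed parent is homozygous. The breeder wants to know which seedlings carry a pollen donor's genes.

A mismatch has two possible sources. Let f be the fraction of these loci with a detected foreign allele, and e the chance of a false mismatch elsewhere. A match requires that neither occurs, so the expected score is approximately

M = (1 − f)(1 − e).

A clone has f = 0 and scores 1 − e. Thus a hypothetical score of 0.88 fits either a clone with e = 0.12 or a hybrid with e = 0.02 and f near 0.10.

Borrowing a relative's threshold assumes that e is shared. Yet e can depend on genotype even at equal ploidy, depth and chemistry. How often this matters is unknown, so measure it where f must be zero, in the parent's own DNA.

Take one to three aliquots per parent through digestion, library preparation and sequencing at seedling depth. Subsampled deep reads cannot reproduce variation between preparations. Plot scores by parent, pool only those that agree, and fit each group's fifth percentile by quantile regression, testing depth as a predictor.

With replicate score R, we obtain f ≈ 1 − M/R. A seedling scoring near R therefore gives no evidence of a donor, however low R is.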